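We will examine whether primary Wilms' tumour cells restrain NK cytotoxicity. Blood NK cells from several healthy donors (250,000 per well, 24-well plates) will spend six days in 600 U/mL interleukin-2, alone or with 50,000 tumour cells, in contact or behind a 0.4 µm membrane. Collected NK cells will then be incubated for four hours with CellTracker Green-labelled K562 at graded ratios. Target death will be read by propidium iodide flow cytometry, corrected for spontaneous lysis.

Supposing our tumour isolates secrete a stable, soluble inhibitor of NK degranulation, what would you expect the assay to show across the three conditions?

Let's draw three killing curves and imagine that the two co-culture curves fell for the wrong reason. Working backwards, our spontaneous lysis control checks only the K562 cells, so it would miss dead NK cells being counted as effectors. Could six days with tumour cause that? To mimic a halving of activity per cell, roughly half the counted NK cells would have to be dead. We start with five NK cells per tumour cell, at modest density, with ample interleukin-2 supporting survival. Such losses are unlikely, especially across a membrane, and setting ratios from viable counts deals with them.

We might also lose the inhibitor when we collect the cells. However, its effect would have to reverse almost immediately to disappear from a four-hour assay, and six days of conditioning is more likely to persist.

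So we expect the highest K562 killing from NK cells given interleukin-2 alone, and reduced killing in both co-cultures, because a stable soluble inhibitor readily crosses 0.4 µm pores. The contact and membrane curves should be broadly similar, with the gap from controls clearest at non-saturating ratios. Suppression across the membrane would show that contact is unnecessary.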